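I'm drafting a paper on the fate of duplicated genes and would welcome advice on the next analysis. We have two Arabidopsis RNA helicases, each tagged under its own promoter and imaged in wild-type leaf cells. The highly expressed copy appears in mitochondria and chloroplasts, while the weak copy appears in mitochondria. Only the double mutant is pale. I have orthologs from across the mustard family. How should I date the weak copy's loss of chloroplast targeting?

Establish that loss before dating it. Your green single mutants suggest shared chloroplast function, and a plentiful paralog can keep a scarce protein's second pool out of sight despite sensitive imaging. Put the weak copy's native-promoter fusion into protoplasts from the strong copy's knockout and from wild type, then image them identically against untransfected controls. Add a strong-promoter fusion in wild type. Chloroplast signal in both tests argues against any loss, whereas overexpression signal alone could be mistargeting. This effect is documented for just one pair, so confirm with another knockout allele.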